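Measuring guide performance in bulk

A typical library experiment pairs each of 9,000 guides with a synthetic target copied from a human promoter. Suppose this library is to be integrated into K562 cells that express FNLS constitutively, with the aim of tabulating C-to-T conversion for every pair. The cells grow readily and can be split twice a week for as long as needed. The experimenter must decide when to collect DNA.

Longer culture does not ensure more editing. In such cells, average conversion declines and replicate agreement worsens from about three weeks after infection, even at maintained coverage. Edits are inherited, so their frequency reflects which cells proliferate as well as how fast the enzyme works. Both a single late harvest and a pool of all harvests therefore admit the least reproducible material.

The remedy is to pool a stable window. Establish two independent infections, passage them above starting coverage, and freeze cells every three or four days, including days 10, 14 and 17. Compare mean editing, correlation between days, and replicate correlation at target positions 4–8. Reject late samples in which editing or agreement has dropped.

After removing guides with fewer than 100 reads in any remaining sample, add each guide's reads across the stable days within each infection. Recheck agreement before merging the infections, because repeated samples of one culture are not independent replicates. A correlation near 0.9 is typical. For the promoter library, tabulate edited over total reads from days 10–17 and omit later harvests.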